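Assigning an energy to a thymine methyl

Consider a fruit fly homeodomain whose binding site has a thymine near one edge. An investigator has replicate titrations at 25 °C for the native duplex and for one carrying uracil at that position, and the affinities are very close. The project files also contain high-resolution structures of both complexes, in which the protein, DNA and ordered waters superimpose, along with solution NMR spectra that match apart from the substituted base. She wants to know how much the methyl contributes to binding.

Uracil is thymine without its methyl, so comparing the two is the standard way to measure that group's contribution. The comparison assumes that the protein binds both duplexes in the same manner.

When nothing is known about the complexes, this assumption needs testing. Loss of the methyl can allow a protein to distort the DNA and perhaps recover energy elsewhere, leaving affinity almost unchanged. The evidence for this is narrow, but it justifies comparing cytosine with 5-methylcytosine, and footprinting free and bound DNA, before accepting a negative result.

Here, both complexes have already been examined, and they agree in the crystal and in solution. A structure of the native complex alone would not have shown how the protein responds to uracil. With the pair in hand, the investigator can see that the rearrangement in question has not occurred, and she can proceed with the ordinary analysis.

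1. Fit each titration separately to the same binding model. Confirm that the curves approach saturation and that buffer and temperature were the same for both duplexes.

2. Calculate the methyl's contribution as RT ln[Kd(U)/Kd(T)], where RT is 0.59 kcal/mol. A positive value means that the methyl favors binding. For scale, a twofold ratio corresponds to about 0.4 kcal/mol.

3. Estimate the uncertainty. Find the standard error of the mean ln Kd for each duplex, square the two errors, add them, take the square root and multiply by RT. Use this to construct a confidence interval appropriate to the number of replicates.

4. Report the estimate with its interval. If the interval includes zero, state that the methyl makes no detectable contribution under these conditions, and give the upper limit as the largest contribution compatible with the data.

The similar affinities can thus be taken at face value. This methyl adds little to binding, and no further duplexes or footprints are required.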